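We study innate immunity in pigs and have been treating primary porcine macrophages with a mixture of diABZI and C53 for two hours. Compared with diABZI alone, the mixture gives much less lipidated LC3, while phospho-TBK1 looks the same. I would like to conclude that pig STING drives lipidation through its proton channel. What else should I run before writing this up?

Repeat it with C53 added later. With human STING, co-treatment can trap the protein in pre-Golgi puncta that still activate TBK1, so failed transport could explain your blot. Findings vary between laboratories, and C53 may act differently in pigs, so check directly.

Stain STING and GM130 every 30 minutes for two hours after diABZI alone. Add C53 at peak overlap, before LC3 puncta appear, and lyse two hours after stimulation. Lost lipidation supports channel dependence only if confocal imaging shows Golgi entry and exit, and lyso-pHluorin confirms that deacidification is blocked.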